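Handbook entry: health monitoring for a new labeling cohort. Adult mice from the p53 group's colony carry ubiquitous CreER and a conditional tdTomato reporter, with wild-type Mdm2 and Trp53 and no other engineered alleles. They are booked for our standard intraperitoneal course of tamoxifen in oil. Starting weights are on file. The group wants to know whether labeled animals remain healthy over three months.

Injection route can distort a health study when the induced allele leaves p53 primed, as E3-dead MDM2 does. Abdominal tamoxifen in oil can then injure the gut in mutants alone, and subcutaneous delivery is the way to check. These mice switch on only a fluorescent protein and regulate p53 normally. Go ahead with the intraperitoneal course as booked.

1. Confirm genotypes and check the dose against the approved animal protocol. Several lines share this colony, so cage cards should agree with the genotyping records.

2. Assign littermates of both sexes to the groups, including Cre-negative mice and Cre-positive mice without the reporter. Dosing all of them alike helps distinguish effects of labeling from those of tamoxifen or Cre.

3. Dissolve the tamoxifen fully and protect it from light, so that every animal receives the intended amount. Divide dose by concentration to obtain the volume. For example, 2 mg from a 20 mg/mL stock requires 100 µL.

4. Inject into the lower abdomen with a fresh sterile needle, keeping away from the midline. Careful placement reduces the chance of entering the bladder or bowel.

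5. Weigh daily during dosing and the following week, then weekly. Apply the usual humane endpoints, because ordinary injection injuries and drug effects remain possible.

6. Examine fluorescence in the tissues of interest in a few mice after induction, and in the rest at the end. Good health is informative only if the label was switched on and retained.

7. Record the reason for every removal. List hernias separately, since tamoxifen-treated males can develop them at about two months whatever their genotype.

8. Compare weight and survival with the treated littermates and interpret the result in the usual way. Those controls suit this question, and an additional group dosed by another route would use animals needlessly.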